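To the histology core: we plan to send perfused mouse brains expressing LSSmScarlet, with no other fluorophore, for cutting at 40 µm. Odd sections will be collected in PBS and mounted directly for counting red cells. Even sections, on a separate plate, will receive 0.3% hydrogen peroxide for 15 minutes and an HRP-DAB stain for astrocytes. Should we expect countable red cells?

Bleed-through needn't concern you, since there is no second fluorophore. What made us pause was an order combining a delicate signal with a chemical pretreatment meant for something else. Such a treatment can destroy the signal, but only in material that it touches. Had your counting sections gone through that block, mild as it sounds, they could have lost all their LSSmScarlet fluorescence, and labelled cells would have looked unlabelled.

Your odd sections, however, go straight from PBS to the slide and never meet peroxide, while the even ones are read by their brown deposit. So yes, expect countable cells wherever the reporter is well expressed. We will process both series exactly as you describe.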